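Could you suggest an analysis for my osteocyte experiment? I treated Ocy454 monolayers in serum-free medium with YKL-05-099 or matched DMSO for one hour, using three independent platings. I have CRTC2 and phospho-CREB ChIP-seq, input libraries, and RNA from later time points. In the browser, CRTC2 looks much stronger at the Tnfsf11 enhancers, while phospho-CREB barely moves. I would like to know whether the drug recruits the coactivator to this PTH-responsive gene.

Compare drug with DMSO at each enhancer, within each plating. That ordinary contrast answers your question.

It would need more support in a mouse. There, YKL-05-099 can raise circulating parathyroid hormone (PTH), which can drive phospho-CREB as strongly as a hormone injection. Before crediting SIK inhibition, you would follow the regulating hormones over time and compare an unrelated inhibitor such as SK-124. Your monolayers have no parathyroid cells to secrete PTH, so you can proceed without those hormone controls.

1. Check library quality and agreement among platings. Use the inputs to flag regions with misleading background.

2. Define one set of enhancer intervals for all samples, so that the boundaries do not favor either treatment.

3. Normalize the libraries consistently for each antibody. Calculate fold change as normalized read density with drug divided by normalized read density with DMSO.

4. Look at the raw counts behind each ratio. CRTC2 may be near background in resting cells, where a few reads can greatly alter the denominator.

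5. Test the treatment effect with a count model that includes plating. Report confidence intervals for both factors, particularly if you want to say that phospho-CREB changes little.

6. Check whether Tnfsf11 mRNA rises afterward, using DMSO samples from the same times.

If the numbers agree with the tracks, report that the drug recruits CRTC2 by acting on these cells. Little change in phospho-CREB is expected, because inhibiting SIKs releases CRTC2 without requiring protein kinase A activation. The usual caution about the selectivity of a single kinase inhibitor still applies.

Keep the fold changes tied to this dose and locus. If you later dose animals, check PTH at one to three hours yourself, since laboratories differ on whether SIK inhibitors raise it.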